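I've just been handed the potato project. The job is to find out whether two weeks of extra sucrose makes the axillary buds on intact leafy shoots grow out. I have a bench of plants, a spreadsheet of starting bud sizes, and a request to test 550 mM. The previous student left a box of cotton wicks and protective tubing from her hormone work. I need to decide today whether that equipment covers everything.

Reusing the wicks is tempting, but 550 mM is well into the range, from 300 mM up, where sugar can crystallize along the cotton. I can't count on the tubing, because this happens on protected wicks too. If nothing grew, I wouldn't know whether the shoots had ever received their dose.

Could I drop to 200 mM? That would suit the wick, but it would answer a different question. I'll stay at 550 mM, or 188 g/L, and put the tissue directly in the liquid.

Potato has compound leaves, so I can use the rachis, the central stalk, at my chosen node. I'll leave the two leaflets closest to the stem, snip the tip, and get it into a propped-up 1.5 mL tube before air enters. My calendar needs regular refills and a 0.5 cm recut on day seven, with immediate reimmersion. Mannitol controls get the same surgery.

I only know of this working in rose. I'll pilot it first, checking stems for label from ¹³C-sucrose and weighing tubes against a plant-free blank through both weeks.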